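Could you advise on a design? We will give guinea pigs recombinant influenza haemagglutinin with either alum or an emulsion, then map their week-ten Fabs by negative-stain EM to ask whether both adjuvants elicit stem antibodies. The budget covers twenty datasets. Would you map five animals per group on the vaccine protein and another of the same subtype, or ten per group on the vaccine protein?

Your question turns on believing a negative, and the larger design obtains every negative from a single probe. Minor members of a mixture probably get overlooked when that probe suits the major ones, however many samples you add.

Here, strain-specific head antibodies might dominate the images, so that an adjuvant which elicits modest stem responses seems to elicit none. I can only suspect this for haemagglutinin. With HIV-1 Env, however, a related trimer can expose antibodies to conserved sites that the immunogen's own map omits.

I would take five per group. Confirm that the second protein is a well-folded trimer that the sera recognise, and complex every animal's Fabs with each protein separately under identical conditions. Compare adjuvants on each probe and on the combined results, then test any important negative by competition with a known stem antibody.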